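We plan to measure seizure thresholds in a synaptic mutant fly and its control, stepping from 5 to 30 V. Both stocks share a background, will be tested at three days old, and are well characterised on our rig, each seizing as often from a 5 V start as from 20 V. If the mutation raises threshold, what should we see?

Genetic background is the obvious objection, but yours is matched. The ladder also gives me pause, because repetition can blunt a stimulus, much as successive mood-inducing film clips sway people's choices less and less. Weak trains can apparently suppress later seizures, making susceptible flies seem resistant.

For that to be happening, though, skipping the low steps would have to increase the fraction seizing. In your stocks it doesn't, so a single ladder suffices.

Expect mutants to seize at higher steps, with more non-responders if their thresholds approach your ceiling. Use 5 V steps five minutes apart and stop at the first seizure. Compare the fractions seizing, and treat non-responders with intact giant fiber responses as having thresholds above 30 V.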